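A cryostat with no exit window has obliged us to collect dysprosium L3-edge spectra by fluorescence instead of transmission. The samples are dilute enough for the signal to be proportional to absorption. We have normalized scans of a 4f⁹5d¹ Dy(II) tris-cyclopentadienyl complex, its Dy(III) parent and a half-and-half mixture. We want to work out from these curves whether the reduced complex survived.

The added electron occupies 5d, so it barely perturbs the 2p core, making peak position weak evidence. Reduction does, however, remove a faint shoulder.

Absorption is additive, so approximately μ = M + xS, where M is the main edge, S the shoulder and x the trivalent fraction. Differentiating twice gives μ″ = M″ + xS″, with S″ negative at the shoulder's center.

Therefore compute μ″ with identical grids and smoothing, and look 2–3 eV below the parent's peak. A minimum that is clear in the parent, weakened in the mixture and absent from your equally clean sample spectrum qualitatively indicates survival.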